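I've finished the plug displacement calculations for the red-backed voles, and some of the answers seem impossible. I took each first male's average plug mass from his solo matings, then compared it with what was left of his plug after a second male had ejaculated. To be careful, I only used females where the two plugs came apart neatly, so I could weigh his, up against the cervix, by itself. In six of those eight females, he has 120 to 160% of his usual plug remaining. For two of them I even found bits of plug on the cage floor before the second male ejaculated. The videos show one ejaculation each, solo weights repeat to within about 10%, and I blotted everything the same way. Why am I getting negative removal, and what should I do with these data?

Most likely, the piece you weighed as the first male's plug contains the second male's ejaculate. Semen arrives fluid and can set around or behind a remnant, so a neat split need not be the boundary between males. Your two females with fragments on the floor support this, since they lost material and still came out overweight.

I'd check the possible causes in this order:

1. The pieces are misassigned. Compare each outer piece with the second male's solo mass. If it is light where the inner piece is heavy, his missing material is probably in the inner one. Section any saved plugs to look for an embedded remnant, and see whether solo plugs also split in two.

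2. Your selection biased the sample. Neat separation may favour large, barely disturbed first plugs, or cases where a new plug replaced the first entirely. Compare total plug mass in included and excluded females. With 10% repeatability, though, picking large first plugs is unlikely to get you to 160%.

3. The solo baseline doesn't transfer. Males may deposit more with a rival nearby or after a longer rest, and plug mass can change with time in the female. Check that those conditions matched, and repeat the baseline if they didn't.

Don't report these values as removal, set the negatives to zero or keep only the two plausible females, because all eight have the same attribution problem. Bring back the excluded females and report total recovered mass, how often plugs separated, and fragment loss. The two males' summed solo means minus the recovered total gives a rough estimate of overall loss, but can't say whose material went.

To measure removal next time, let the second male intromit but stop him before ejaculation, then compare the remnant with undisturbed plugs collected after the same interval. If you need both ejaculations, you'll need a male-specific marker in the plug protein, such as stable isotope labelling. Genotyping is weaker evidence because sperm move independently of plug material.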